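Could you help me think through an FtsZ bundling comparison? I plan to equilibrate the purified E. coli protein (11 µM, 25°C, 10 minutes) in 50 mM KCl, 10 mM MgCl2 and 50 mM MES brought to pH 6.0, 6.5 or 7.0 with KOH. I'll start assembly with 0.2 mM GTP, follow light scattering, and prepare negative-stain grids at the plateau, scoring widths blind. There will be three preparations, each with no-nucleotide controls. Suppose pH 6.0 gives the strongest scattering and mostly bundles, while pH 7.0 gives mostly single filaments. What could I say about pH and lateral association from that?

Let's ask what our readouts rely on. Negative staining suits stable particles, such as viruses, that survive adsorption and an acidic stain. FtsZ is dynamic and pH-sensitive, so it could associate on the grid. But uranyl stain fixes quickly, and the mostly single filaments at pH 7.0 show that preparation doesn't bundle everything. Scattering alone mixes polymer amount with thickness, but here it provides agreeing evidence from solution.

Next, does the pH stay put? Hydrolysing all our GTP releases at most about 0.2 mM protons. Even at pH 7.0, where MES is weakest, we have roughly 12 mM of buffering capacity per pH unit, so the drift is around 0.02 units or less. With a neutralised GTP stock, that is negligible.

We also usually treat the titrant as inert, whereas FtsZ responds to potassium and ionic strength. KOH adds roughly 22 mM potassium at pH 6.0 and 44 mM at 7.0, giving totals near 72 and 94 mM. Less salt favours bundling, so this pushes in the observed direction. Still, ionic strength differs by only about a fifth, and suppressing bundles generally takes much larger salt changes. It could contribute, but is unlikely to produce the whole switch. Topping up the lower-pH buffers with KCl would remove it cheaply.

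We could say that lowering pH from 7.0 to 6.0 favours lateral association of GTP-assembled FtsZ in this magnesium-containing buffer. Reduced repulsion between negatively charged filaments is a plausible explanation, although these measurements wouldn't establish that mechanism or give a binding strength.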